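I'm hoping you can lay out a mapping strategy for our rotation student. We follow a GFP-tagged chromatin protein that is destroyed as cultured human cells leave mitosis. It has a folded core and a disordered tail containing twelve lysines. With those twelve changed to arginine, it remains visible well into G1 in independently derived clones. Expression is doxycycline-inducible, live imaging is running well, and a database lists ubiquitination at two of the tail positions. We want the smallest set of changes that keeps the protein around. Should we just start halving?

Halving is the right choice. The danger with grouped substitutions arises when a mutant is still destroyed and its region gets written off, because some changes can conceal the stabilization caused by another. Your tail mutant persists, so its effect has not been concealed, and you can follow it down to the residues. Give the student this sequence of work.

1. Divide the tail's lysines into two groups of six, keeping the two reported ubiquitination sites together if convenient. Make both arginine mutants, leave the core untouched, and verify the sequences.
2. Derive several independent clones per construct. Include wild type and the twelve-site mutant in every session, with the same induction and microscope settings.
3. Measure fluorescence in G2, before destruction begins, to confirm that the constructs start at comparable levels. A faint construct can drop below detection without telling you much.
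4. Align the movies at anaphase onset and choose a time when wild type has normally gone. For each clone, divide the number of cells retaining signal by the number followed. Trust persistence that recurs across clones.
5. Split the positive half again, and continue while the effect holds. If neither half persists, the likely explanation is that lysines on both sides can support destruction. Return to the twelve-site mutant's list and test combinations drawn from both halves, starting with the reported sites.
6. When one residue stands out, mutate it alone and separately mutate the other eleven. Persistence with only the single change assigns the effect to that position.
7. Check that the final variant localizes normally, and compare its photobleaching recovery with wild type to exclude tighter chromatin binding.

Describe the outcome as the lysines needed for timely destruction. To call them ubiquitin acceptors at mitotic exit, you will need direct biochemical evidence from those cells.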